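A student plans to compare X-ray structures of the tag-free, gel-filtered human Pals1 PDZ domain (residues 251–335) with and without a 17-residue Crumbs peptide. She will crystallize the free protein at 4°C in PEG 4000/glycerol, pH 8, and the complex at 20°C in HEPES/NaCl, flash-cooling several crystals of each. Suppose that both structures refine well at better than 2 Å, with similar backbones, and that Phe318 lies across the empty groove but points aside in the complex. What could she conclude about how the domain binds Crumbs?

I start with what the electron density reports, which is the average position of atoms across the molecules in a cooled crystal. At better than 2 Å, an ordered phenyl ring is hard to misplace. Glycerol or a PEG fragment could occupy an empty groove, but neither should resemble a flat ring connected to the backbone at residue 318. If the side chain did not move at all, I would expect the same rotamer in both maps, and if it were freely mobile, I would expect weak or split density.

Could the lattice produce the difference? The crystals grow under different conditions and may pack differently, and a contact worth roughly 1 kcal/mol can shift a rotamer preference. But that would most plausibly require a neighbouring molecule touching Phe318 or its immediate surroundings, which she can check by displaying symmetry mates. Nothing given points to that. The backbones agree, and a hydrophobic ring settling into an empty hydrophobic groove is what I would expect without any help from packing. The peptide also supplies a direct reason for it to move, making that a simpler explanation than temperature or precipitant.

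I am more careful about what the movement costs. Two endpoint structures do not give solution populations or rates, and a ring that flips quickly could cover the groove most of the time while still allowing ready binding.

I think she can conclude that Crumbs binds a largely preformed groove with a local rearrangement, in which Phe318 moves aside. If superposition shows the free rotamer clashing with the peptide, she can reasonably propose Phe318 as a gate. The structures cannot say whether Crumbs pushes it open or captures an already open state. Comparing the affinity and association rate of wild type and F318A would test how much it restricts binding.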